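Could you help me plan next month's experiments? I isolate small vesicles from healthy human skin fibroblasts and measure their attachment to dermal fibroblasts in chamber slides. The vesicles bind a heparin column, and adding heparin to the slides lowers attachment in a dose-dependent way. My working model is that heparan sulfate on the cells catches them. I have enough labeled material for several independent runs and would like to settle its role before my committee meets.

Test the model by removing heparan sulfate (HS) enzymatically, and be ready for binding to go up. In this kind of pairing, losing HS from cells or vesicles can give roughly 2 to 2.5 times as much attachment. Your heparin data cannot exclude that, since heparin carries more sulfate, binds more proteins, and may clump vesicles.

1. Establish the measuring range first. Choose gain using a digested pilot slide, and confirm a linear response from about one tenth to five times control. Saturation could hide your main result.
2. Digest the cells for one hour at 37°C, starting with 1.2 milliunits/mL heparinase I and 0.6 milliunits/mL heparinase III. Run mock and chondroitinase ABC chambers, and titrate until immunostaining shows removal.
3. For a separate vesicle arm, use 0.6 and 0.3 milliunits/mL overnight at room temperature. Repurify treated and mock vesicles by size exclusion, confirm HS loss by ELISA, verify unchanged size and brightness, and equalize particle numbers.
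4. Incubate chilled cells with about 5 × 10^10 vesicles/mL for an hour at 4°C before washing, fixing, and imaging.
5. Hold the threshold constant within each run and calculate integrated fluorescence per nucleus. Fold change is exp(mean(ln(treated/mock))) across independent paired runs. Compare the log ratios with zero by t-test.
6. Include a known HS-dependent ligand, which should largely stop binding digested cells.

Less vesicle binding would favor your model. More would suggest that HS is in the way, perhaps through charge repulsion or by covering better sites, although neither is proven. In that case, screen immobilized matrix proteins and remove the hits from cells. Collagenase plus dispase can implicate matrix without identifying one partner.

Tell your committee that the barrier evidence is limited and findings vary between laboratories. Check each vesicle source and recipient afresh, and keep your claims to attachment, since cold binding does not measure uptake.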